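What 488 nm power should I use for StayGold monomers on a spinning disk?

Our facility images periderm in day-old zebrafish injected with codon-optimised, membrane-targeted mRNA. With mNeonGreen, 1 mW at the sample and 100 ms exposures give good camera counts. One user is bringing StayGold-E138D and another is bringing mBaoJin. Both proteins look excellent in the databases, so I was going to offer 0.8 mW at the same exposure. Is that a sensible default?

The telling detail is that your protein is made from injected mRNA inside a day-old embryo. Database brightness describes purified, mature molecules, and a spinning disk cannot recover signal that the embryo never produces. Even a modest reduction based on those values can leave you twofold short or worse.

In this preparation, E138D is roughly half as bright as mNeonGreen, so begin at 2 mW. mBaoJin is dimmer than mNeonGreen too and needs a measured increase. mStayGold would stay near 1 mW. All three earn their place through photostability, so do not starve the images to protect them.

Those starting points come from one confocal setup, and your filters may shift them. Have users inject 40 pg of green mRNA plus 40 pg of similarly targeted mScarlet3 mRNA, with mNeonGreen as the control. Acquire three fields in about 20 embryos each at unchanged settings. Subtract dark frames and average green/red per embryo. Below saturation, set power to 1 mW × (control mean ÷ candidate mean). Finally, confirm your usual counts at 100 ms, and test bleaching at that power.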